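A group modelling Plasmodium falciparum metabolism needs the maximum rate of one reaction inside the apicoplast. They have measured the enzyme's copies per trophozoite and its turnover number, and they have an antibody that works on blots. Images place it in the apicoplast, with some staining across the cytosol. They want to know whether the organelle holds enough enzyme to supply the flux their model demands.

Capacity is kcat × N × f, where N is total active copies and f is the apicoplast share. Estimating f requires removing the cytosol, which saponin does after KAE609 sensitizes the parasite membrane. The pellet retains f + c, where c is unreleased cytosolic enzyme. Capacity is therefore inflated by (f + c)/f, doubling if the leftovers equal the true pool.

Choosing a dose from growth EC50 or aldolase loss does not make c zero. A cytosolic enzyme can linger at 100 nM after aldolase has gone, yet clear at 1 µM, which apicoplast and mitochondrial signals can survive.

Accordingly, give synchronized trophozoites (30–34 h, normal-sodium medium) 0, 100 nM or 1 µM KAE609 for 2 h. Add saponin to 0.05%, using a lot validated for drug-dependent aldolase release, then wash twice and blot. Residual aldolase calls for checking stage and saponin before adding more drug.

Normalize to the membrane protein EXP2 and estimate f = (enzyme/EXP2 at 1 µM)/(enzyme/EXP2 in vehicle). Confirm that a soluble apicoplast marker stays. Support for this dose comes from just one enzyme, so treat the capacity as an upper bound until additional doses show a plateau.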